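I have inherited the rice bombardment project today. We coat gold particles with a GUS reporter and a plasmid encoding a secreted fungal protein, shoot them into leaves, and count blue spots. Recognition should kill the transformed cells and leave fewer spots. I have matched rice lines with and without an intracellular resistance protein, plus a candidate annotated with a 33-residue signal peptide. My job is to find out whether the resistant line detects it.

Plenty of blue spots would tell me little if I had expressed the wrong piece of protein. Thirty-three residues is longer than the roughly 30 I would comfortably trust, and a slightly excessive cut can erase recognition. Leaving the protein whole might work, but certain effectors are detected only after trimming. Using a gene gun removes neither risk.

So I need the complete spliced reading frame first. From it I will make the uncut version and versions lacking 21, 27 and 33 residues. Each deletion of k residues gets a start codon ahead of base 3k + 1, which means bases 64, 82 and 100, and runs to the native stop. A second predictor may suggest another cut to include.

Everything goes into one vector and into both rice lines, with a known recognised pair alongside. I will accept a repeatable drop in spots specific to the resistant line, even if only one version causes it. These lengths have little evidence behind them, and whichever works will not tell me the true processing site.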